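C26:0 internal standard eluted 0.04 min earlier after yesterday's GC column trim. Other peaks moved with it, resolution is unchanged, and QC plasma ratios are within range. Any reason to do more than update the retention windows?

No, update the windows and carry on. A slightly shorter column gives slightly earlier peaks, and a shared 0.04 min shift with unchanged resolution and passing QC is just what you'd expect after a trim.

While you have the method open:

- If you use timed SIM groups or integration events, check that each peak still sits comfortably inside its segment.
- Log the trim and the new retention times, so the step in your QC records is explained.

There's no need to recalibrate unless your SOP requires it after column maintenance.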